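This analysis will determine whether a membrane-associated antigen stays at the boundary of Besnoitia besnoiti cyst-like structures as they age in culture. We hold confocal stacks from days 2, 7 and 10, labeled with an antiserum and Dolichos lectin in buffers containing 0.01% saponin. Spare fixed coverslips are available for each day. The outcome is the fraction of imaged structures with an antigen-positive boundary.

Such images record whatever protein survives staining and is reached by antibody. In Toxoplasma, continuous saponin preferentially strips GRA5 from older cysts, imitating relocation. Whether Besnoitia behaves similarly needs checking.

At each age, we will expose spares to 0.01% saponin for 10 minutes, then wash, block and stain without detergent. Boundary signal retained this way but lost under continuous exposure will be flagged as probable extraction. Because brief exposure can leave young walls unlabeled by lectin, we will select structures by transmitted light and assess walls on continuously permeabilized companions.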